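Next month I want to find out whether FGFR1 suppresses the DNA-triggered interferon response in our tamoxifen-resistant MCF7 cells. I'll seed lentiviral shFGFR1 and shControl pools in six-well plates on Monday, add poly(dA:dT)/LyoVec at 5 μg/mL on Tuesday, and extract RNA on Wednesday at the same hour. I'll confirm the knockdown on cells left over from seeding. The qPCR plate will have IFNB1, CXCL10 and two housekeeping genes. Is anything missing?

Add FGFR1 primers to Wednesday's plate. In these cells, a day of that treatment brings hairpin-silenced FGFR1 mRNA all the way back, so Monday's leftovers could show excellent knockdown that is gone by harvest. FGFR1 stays constant in shControl cells, which means that checking them alone would falsely reassure you.

Give each pool a mock well and a stimulated well in every repeat. Normalize FGFR1 to your housekeeping genes, and then calculate percent knockdown as 100 × (1 − shFGFR1/shControl), once for the mock wells and once for the stimulated wells.

If the second figure is smaller, run an FGFR1 blot on lysates spanning Tuesday to Wednesday, with a LyoVec-only condition. You need it because the timing and extent of any protein recovery are unsettled. Should protein return, I would try a knockout or an acute inhibitor first.

Report a clear rise in IFNB1 if you see one, with the harvest FGFR1 values beside it. If you see no clear difference and FGFR1 mRNA is back, write "inconclusive" rather than "no effect".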